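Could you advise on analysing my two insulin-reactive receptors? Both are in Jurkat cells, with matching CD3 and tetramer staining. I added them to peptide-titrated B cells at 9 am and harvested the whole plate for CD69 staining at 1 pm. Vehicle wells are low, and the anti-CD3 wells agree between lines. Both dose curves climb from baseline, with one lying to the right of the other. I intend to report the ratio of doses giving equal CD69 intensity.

CD69 accumulates towards a plateau, so weak receptors can catch up with strong ones when cocultures run overnight. Yours ran for four hours and gave separated curves, so that concern does not apply. Go ahead with your analysis. Select an intensity within the rising portion of both curves, interpolate the peptide concentration each line needs to reach it, and divide the larger concentration by the smaller. Report this as the fold difference in sensitivity at four hours, with the right-hand curve belonging to the less sensitive receptor.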